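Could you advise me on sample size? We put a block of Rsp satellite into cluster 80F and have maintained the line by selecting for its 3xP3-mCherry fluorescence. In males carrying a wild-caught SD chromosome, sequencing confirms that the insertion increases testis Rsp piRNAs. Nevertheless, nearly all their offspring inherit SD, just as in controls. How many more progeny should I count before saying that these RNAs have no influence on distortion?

Confirming expression and then counting more flies is standard, but neither reveals whether mCherry's strong promoter is making the cluster's RNAs ineffective. That possibility has limited support, yet is cheap to test. Remove the cassette with Cre if it is floxed, or by editing otherwise. Cross out Cre, check the insert by PCR, and remeasure drive and piRNAs against matched parental and marked males. Base your conclusion on the unmarked allele. Then seek agreement by increasing native Rsp RNAs. Kipferl mutants qualify only if replicated sequencing shows increased Rsp piRNAs in your SD genotype's testes.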